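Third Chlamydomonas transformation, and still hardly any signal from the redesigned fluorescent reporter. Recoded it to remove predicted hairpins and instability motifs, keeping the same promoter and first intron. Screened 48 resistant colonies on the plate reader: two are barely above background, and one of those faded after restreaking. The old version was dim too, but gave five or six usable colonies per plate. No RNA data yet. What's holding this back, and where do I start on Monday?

My best bet is that the recoding made a poorly expressed gene more prone to silencing. Removing hairpins tends to lower GC content and introduce codons that Chlamydomonas dislikes, which reduces both translation and RNA levels. The fading colony fits silencing, though two weak positives out of 48 could also be noise.

On Monday, I'd work in this order:

1. Compare the two coding sequences. You want roughly 65 to 70% GC, with third positions overwhelmingly G or C. If the new version slipped, return to preferred codons and ignore the predicted hairpins. Check that you haven't altered the start context or the bases flanking the intron, or created splice sites.
2. Check the screen using an old positive and the untransformed parent. Grow them to mid-log phase in TAP, read in black plates, and normalize to chlorophyll or OD750. If the old positive barely separates, optimize wavelengths and gain first.
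3. PCR across the whole cassette in about a dozen new colonies. Resistant transformants often lack an intact reporter, especially if the marker is on separate DNA. If most do, use a purified fragment carrying both.
4. Run RT-qPCR on intact clones and old positives, with CBLP as the reference, plus RT-PCR across the transcript. Little RNA points to silencing or instability, and a wrong size to mis-splicing. Plenty of correct RNA points to translation or the protein, which a western will help separate.

For the rebuild, I'd start from the old sequence and insert RBCS2 intron 1 about every 400 to 500 bases, since long uninterrupted exons express poorly. Transform UVM4 or UVM11 if you aren't already, as they silence transgenes much less. Screen 96 colonies alongside the old construct.

If it's still dim, couple the reporter to ble through a 2A peptide and select on 10 to 20 µg/mL zeocin, which favors strong expressers. Keep those lines on selection and retest after two restreaks.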